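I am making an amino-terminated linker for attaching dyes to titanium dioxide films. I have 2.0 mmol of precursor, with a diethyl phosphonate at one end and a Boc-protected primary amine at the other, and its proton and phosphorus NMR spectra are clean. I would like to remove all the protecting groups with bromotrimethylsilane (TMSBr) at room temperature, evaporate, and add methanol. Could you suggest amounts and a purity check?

Your amine will be unmasked alongside 4 mmol of ethyl bromide from the esters. It can be ethylated even at room temperature without base, because the mixture may lack enough acid to keep it protonated. Evaporation cannot reverse that, so include both 3-mercaptopropyl silica and triethylamine to trap the bromide. Base alone could worsen matters.

Slurry the precursor under nitrogen in dry acetonitrile with 7 mmol of triethylamine and dry silica carrying 7 mmol of thiol (7 g at 1.0 mmol/g). Add 16 mmol of TMSBr dropwise at 0 °C. Stir at room temperature until LC-MS of quenched aliquots shows full deprotection. Filter, rinse with acetonitrile, evaporate, and stir for an hour in aqueous methanol, including aqueous methanol washes of the silica. Desalt by ion exchange.

Then look for N-ethyl product, which is 28 mass units heavier and has methylene protons near 3.2 ppm. A single phosphorus peak does not exclude it. The evidence comes only from piperidines and these amounts are starting points, so try a small portion first.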